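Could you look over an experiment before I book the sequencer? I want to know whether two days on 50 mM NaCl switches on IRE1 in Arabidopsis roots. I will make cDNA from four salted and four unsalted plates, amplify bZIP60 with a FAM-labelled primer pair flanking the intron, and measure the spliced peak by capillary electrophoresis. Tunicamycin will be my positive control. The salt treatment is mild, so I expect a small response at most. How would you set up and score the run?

Add replicates of fresh genomic DNA and a no-template reaction, and score your roots against them. This assay gives a faint peak at the spliced position even from genomic DNA, so counting the whole peak would inflate a small response and could make unsalted roots look active.

1. Match the genomic DNA to the amount of unspliced template in your root reactions. Give everything the same PCR conditions and capillary run.
2. Include IRE1 double mutant cDNA if you can get it, since it also controls for reverse transcription.
3. Read the no-template trace first. If it has the peak, clean up and repeat.
4. Set a threshold at the genomic DNA mean plus three standard deviations. Report uncorrected root signals below it as "not detected above background."
5. If the genomic DNA signal is stable, subtract its mean from the signals that pass. This assumes that cDNA has the same background, so the mutant should correct to about zero.

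Conclude that salt activates IRE1 only if the salted roots clear the threshold and also exceed the unsalted roots.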